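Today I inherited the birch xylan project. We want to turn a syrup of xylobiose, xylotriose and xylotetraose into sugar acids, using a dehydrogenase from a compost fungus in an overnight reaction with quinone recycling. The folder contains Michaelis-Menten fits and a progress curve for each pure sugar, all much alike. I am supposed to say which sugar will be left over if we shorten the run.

My first thought is that equal fractions will remain, but nothing in this folder had the sugars competing. Matching curves for pure sugars can coexist with a preference for longer chains once they share the enzyme. That rests on thin evidence from one dehydrogenase, so I need to test ours.

I will set up each sugar alone and all three together, at 5 mM each, in triplicate, with our production acceptor system. The mixture gets three times the dehydrogenase and recycling enzyme, keeping the dose per reducing end constant. An overnight endpoint could hide everything, so I will pilot samples at 1, 3 and 7 hours as well.

I need all three sugars and all three acids quantified by hydrophilic interaction chromatography, each against its own standards. With f as the fraction converted, ln(1 − fA)/ln(1 − fB) gives me a selectivity to set beside the kcat/KM ratio, with errors on both. I must also confirm that sugar plus acid holds steady at each length, since a stray xylanase could imitate a taste for xylotetraose. Until then, my answer is that xylobiose may linger.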